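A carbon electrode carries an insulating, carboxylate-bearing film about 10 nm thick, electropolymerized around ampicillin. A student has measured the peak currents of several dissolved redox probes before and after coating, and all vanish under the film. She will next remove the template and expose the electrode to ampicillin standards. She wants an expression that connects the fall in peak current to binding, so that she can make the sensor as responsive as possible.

Choose a probe that the film still hinders after extraction. To see why, approximate the current as I₀ = k/(R + F), where F is the emptied film's hindrance and R covers everything else. Binding adds ΔF, giving I = k/(R + F + ΔF). Hence S = (I₀ − I)/I₀ = ΔF/(R + F + ΔF).

Blocking before extraction appears nowhere. For ferrocenedimethanol or hexaammineruthenium, both film terms can become negligible, so S approaches zero. Ferricyanide tends to stay hindered, so start there. That ranking has limited support, so check S against non-imprinted films.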